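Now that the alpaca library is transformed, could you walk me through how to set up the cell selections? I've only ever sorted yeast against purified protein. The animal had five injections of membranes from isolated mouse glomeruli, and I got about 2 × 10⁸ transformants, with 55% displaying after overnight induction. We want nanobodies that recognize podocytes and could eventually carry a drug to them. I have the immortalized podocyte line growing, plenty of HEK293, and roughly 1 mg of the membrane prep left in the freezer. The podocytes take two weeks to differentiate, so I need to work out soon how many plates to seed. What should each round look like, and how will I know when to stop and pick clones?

I'd do one or two magnetic sorts on the glomerular membranes, then three or four pans on differentiated podocytes. Beads handle your library size, and using both sources favors antigens present on real glomeruli and accessible on live cells.

Biotinylate about half the membranes and aliquot them. Deplete 2 to 4 × 10⁹ induced yeast against bare streptavidin beads, then select with roughly 100 µg of membranes. For the second sort, use at least ten times the recovered number and deplete against biotinylated HEK293 membranes too.

Your prep probably carries basement membrane, and podocytes deposit matrix, so matrix binders can pass both selections. Subtract on podocyte matrix from the first pan, since collagen alone lacks most of its antigens. Treat spare cultures briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly and confirm matrix remains by staining.

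For panning, block and wash with cold PBS with calcium, magnesium and 1% BSA. Preadsorb the yeast on HEK293 twice for 30 minutes, using polylysine plates so the cells stay put, then on matrix for two hours. Transfer unbound yeast to podocytes at about 10⁶ per cm² and leave for one to two hours at 4°C with occasional rocking. Wash gently three times, rising to five or six in later rounds. Scrape everything into glucose medium with antibiotics, plate dilutions, regrow and reinduce.

Seed three 10 cm dishes for the first pan and two six-well plates for each later one, staggered four or five days apart, plus as many again for matrix and 96-well plates for screening. Start now and sort while they differentiate. Check synaptopodin in each batch, and expect low nephrin, which can cost you good binders. Freeze every output so you can return to them.

Count matrix-bound yeast each round, and drop that subtraction if they're at background. From the second pan, run HEK293 wells and an irrelevant nanobody alongside. Pick when podocyte recovery is well above matrix recovery and is roughly tenfold above both controls or stops improving, with yeast visibly coating the cells. Further rounds mostly cost diversity. If HEK293 binding rises too, strengthen the depletion.

Screen 96 to 192 clones by microscopy on podocytes and matrix, sequence the cell-specific ones and express one per CDR3 family. Test these early on live cells and on kidney sections with a podocyte marker, since glomeruli also contain endothelial and mesangial cells, then check uptake at 37°C for drug delivery.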